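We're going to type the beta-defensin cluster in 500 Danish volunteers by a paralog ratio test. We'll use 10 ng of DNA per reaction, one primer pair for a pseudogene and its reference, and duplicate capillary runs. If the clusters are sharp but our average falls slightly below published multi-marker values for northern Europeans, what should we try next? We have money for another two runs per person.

All four runs would reach the repeat through the same primers. When a procedure consistently excludes certain sequences, doing more of it just measures the remainder more precisely. Bacterial genomes assembled from short unpaired reads show this: transfer RNA genes lying in long repeats drop out, and deeper sequencing doesn't restore them.

Your excluded sequences would be copies carrying a variant beneath a primer, which pseudogenes are particularly apt to accumulate. Each such copy can fail completely, moving its owner neatly into the next cluster down. You could mistake that shortfall for a real feature of your volunteers.

Spend the money on multiplex ligation-dependent probe amplification, which measures several sites in the repeat. Include confident calls, and also rejected ones, since discarding high-copy samples can lower the average too. Subtract one method's result from the other's for each person. If a subset is consistently one lower by ratio test, amplify those DNAs with primers outside the original sites, then clone and sequence. Expect roughly one variant target clone in four from a four-copy carrier. Meanwhile, keep the observed integers, and report a three as “3 detected, 4 not excluded”.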